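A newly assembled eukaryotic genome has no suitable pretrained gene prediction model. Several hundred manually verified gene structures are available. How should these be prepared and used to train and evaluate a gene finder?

I would train AUGUSTUS on about 80% of the genes and test on the rest. Several hundred verified structures are usually enough for a useful first model.

1. Validate them against this assembly. Keep one transcript per locus, with start and stop codons, an intact reading frame and valid splice sites. Exclude transposon genes, and keep a natural range of lengths and exon counts.

2. Remove redundancy by clustering the proteins at 70 to 80% identity and keeping one per cluster, since close paralogues bias training and inflate test scores.

3. Extract each locus with flanks using gff2gbSmallDNA.pl. Around 500 to 1,000 bases is typical, or 100 to 200 in a compact genome. Trim before neighbouring genes, including those outside your verified set, because flanks are treated as noncoding. If you also train SNAP or GlimmerHMM, choose each program's flank separately, since they respond differently and longer flanks can cost SNAP exon accuracy. The best length may vary by genome, so compare 250, 500 and 1,000 bases on tuning genes kept apart from the training and test sets.

4. Set aside about 100 genes with randomSplit.pl. If that leaves fewer than about 200 for training, use fivefold cross-validation instead.

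5. Create the species with new_species.pl and run etraining. If nearly every gene triggers a stop codon warning, check that stopCodonExcludedFromCDS matches your annotation.

6. Run optimize_augustus.pl on the training set only, then repeat etraining. Allow several hours or more for a gain of a few points.

7. Predict the test loci without hints and record sensitivity and precision (which AUGUSTUS calls specificity) at nucleotide, exon and gene levels. Run the nearest pretrained model as a baseline. Expect gene scores well below exon scores, since one wrong boundary fails the whole gene.

8. Retrain on all the genes and predict across the soft-masked genome with any transcript or protein hints. Compare protein BUSCO completeness with the assembly's, and browse for fused or split genes, which single-locus tests largely miss.

If accuracy is poor, more training genes usually help more than further tuning. BRAKER can build a larger set from RNA-seq or related proteins, leaving your verified genes as an independent benchmark.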